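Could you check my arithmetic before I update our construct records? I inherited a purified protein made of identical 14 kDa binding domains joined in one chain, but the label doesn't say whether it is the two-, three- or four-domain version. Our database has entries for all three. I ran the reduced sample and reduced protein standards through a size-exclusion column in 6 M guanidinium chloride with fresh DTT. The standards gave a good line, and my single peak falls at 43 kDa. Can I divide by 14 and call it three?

Yes, that is the right reading.

Such division is risky when you are counting subunits in a folded assembly. Shape then affects elution, complexes can dissociate as they are diluted, and an unnoticed cysteine can change which assembly forms. A neat integer may be wrong even when a database agrees.

Your run was in 6 M guanidinium chloride with DTT. Under those conditions, ordinary soluble proteins travel as separate, unfolded, reduced chains. Your standards were treated alike, so elution tracks chain length, which is exactly what you want to know.

Finish the analysis as usual. Plot the logarithm of each standard's chain mass against its elution volume, confirm that your peak lies within the calibrated range, and divide. The ratio 43/14 is about 3.1, and short linkers would add only a little mass. The alternatives, near 28 and 56 kDa, fit much less well.

Record it as the three-domain construct, with an apparent chain mass of 43 kDa under denaturing, reducing conditions. You need no concentration series or native mass measurement for that conclusion.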